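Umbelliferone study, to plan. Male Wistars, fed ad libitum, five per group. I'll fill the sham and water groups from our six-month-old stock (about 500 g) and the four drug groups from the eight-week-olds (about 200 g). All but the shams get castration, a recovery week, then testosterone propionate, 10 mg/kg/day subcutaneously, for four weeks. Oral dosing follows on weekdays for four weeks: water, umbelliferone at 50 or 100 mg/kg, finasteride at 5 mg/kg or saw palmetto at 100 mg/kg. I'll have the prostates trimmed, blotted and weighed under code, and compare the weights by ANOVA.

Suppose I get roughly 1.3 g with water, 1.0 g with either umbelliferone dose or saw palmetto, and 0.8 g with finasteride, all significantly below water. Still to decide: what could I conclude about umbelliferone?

Your water group differs from every drug group in age and size as well as treatment. After nine weeks, the young rats might weigh roughly 350 to 400 g and the older ones 500 to 550 g. Prostate weight tends to rise with size and maturity, and castration followed by testosterone won't reliably erase that. Your treated prostates are 23% lighter, in rats probably 25 to 30% lighter. As a rough illustration, 1.3 g in a 525 g rat is 2.5 mg/g, while 1.0 g in a 375 g rat is 2.7 mg/g. The mismatch could therefore explain the whole effect. Identical results with both umbelliferone doses and saw palmetto fit 1.0 g simply being the untreated weight in young rats.

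The testosterone schedule also matters. As written, injections stop before oral dosing begins. An oil vehicle would prolong release somewhat, but the propionate is short acting, so these castrated rats would spend much of the treatment month with regressing prostates. You would be measuring shrinkage after androgen withdrawal, with little testosterone left for finasteride to act against, and I'd expect weights well below those you suggest unless injections continue. Blotting can also squeeze out secretions, but done uniformly under code it is unlikely to create a 0.3 g difference.

You couldn't conclude that umbelliferone reduces prostate weight, or that it is inactive. The ANOVA would show that the groups differ without separating drug from age. Among the age-matched groups, you could say only that umbelliferone resembled saw palmetto and left heavier prostates than finasteride, if that comparison holds statistically. Dividing by body weight won't rescue it, because the prostate doesn't scale exactly with body weight across ages. Randomise all six groups from one age cohort, or at least add young sham and water groups, and continue testosterone through oral dosing if you want to test treatment of sustained enlargement.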